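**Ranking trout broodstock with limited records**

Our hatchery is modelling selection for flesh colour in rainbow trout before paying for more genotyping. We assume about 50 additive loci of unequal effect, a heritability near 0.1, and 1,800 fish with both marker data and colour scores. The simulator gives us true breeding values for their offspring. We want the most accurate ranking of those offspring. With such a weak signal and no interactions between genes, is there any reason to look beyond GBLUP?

**Best answer:** Yes, try a tuned random forest. It needs no gene interactions to win when loci are this few. Several large loci probably carry much of your genetic variance, and trees can focus on markers near them, whereas GBLUP assigns every marker the same prior variance. Having 1,800 noisy records tends to favour the forest here.

Your assumption of 50 loci matters most, so rerun the simulation with 100 and 5,000. The forest loses accuracy as loci multiply, while GBLUP holds steady, and the modest lead may vanish by 100. In real fish, use the variance explained by the top regions to judge which scenario is plausible.

Tune on one replicate, then fit both models to the same 20 fresh replicates. Correlate offspring predictions with true values, and report the mean paired difference and its standard error per scenario. Also regress true on predicted values, expecting a forest slope above one.

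The evidence comes from a single livestock simulation design, so let your own comparison decide whether it transfers to trout.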